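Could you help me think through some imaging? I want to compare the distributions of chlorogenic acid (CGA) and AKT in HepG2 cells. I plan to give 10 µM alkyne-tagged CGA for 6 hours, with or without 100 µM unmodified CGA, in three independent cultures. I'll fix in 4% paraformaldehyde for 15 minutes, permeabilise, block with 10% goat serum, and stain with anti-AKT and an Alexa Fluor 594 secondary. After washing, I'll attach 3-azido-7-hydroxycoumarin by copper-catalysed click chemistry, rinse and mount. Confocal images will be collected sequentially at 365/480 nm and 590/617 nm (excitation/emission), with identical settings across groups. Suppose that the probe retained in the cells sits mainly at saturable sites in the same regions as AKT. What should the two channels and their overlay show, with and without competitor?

You would expect the blue coumarin signal to follow the red AKT signal, probably mostly in the cytoplasm, giving magenta in the overlay. With competitor, the blue should fade while the red stays much the same, so the overlay turns redder.

What could undo this is blue fluorescence that does not come from bound probe, particularly since CGA itself fluoresces weakly under ultraviolet light and the competed cells receive much more of it. To hide the competition, though, enough would have to survive fixation, permeabilisation and repeated washing to rival a bright coumarin. Free CGA washes out, and bound competitor largely just replaces probe with something far dimmer. Unreacted azidocoumarin is nearly dark, and cellular autofluorescence is shared by both groups.

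The expected picture therefore holds. You should see overlapping signals with probe alone, and markedly weaker blue with unchanged red under competition. A tenfold excess will probably leave some residual blue. This would place saturable CGA sites in the same regions as AKT, at a resolution of a few hundred nanometres.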